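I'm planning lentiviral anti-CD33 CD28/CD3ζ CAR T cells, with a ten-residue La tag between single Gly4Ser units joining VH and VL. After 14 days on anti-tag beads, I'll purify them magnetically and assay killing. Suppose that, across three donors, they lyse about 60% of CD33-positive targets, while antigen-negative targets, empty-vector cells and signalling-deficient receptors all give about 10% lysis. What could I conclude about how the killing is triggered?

Your design borrows from ordinary scFv receptors, which rely on a linker long and flexible enough to let VH and VL pair. Putting a tag there could disturb folding and weaken CD33 binding. However, ten tag residues plus two Gly4Ser units make twenty, a normal linker length. To undermine your interpretation, the disturbance would have to prevent useful recognition, and 60% lysis against a 10% background shows that enough binding survives. Some affinity loss remains possible, but it would not create antigen-specific killing.

The usual killing assay also assumes that the effectors are not already killing indiscriminately. Yours will have spent two weeks being stimulated through the CAR itself, and may carry residual anti-tag beads or antibody. Empty-vector and signalling-deficient cells cannot respond to those beads in the same way, so their activation histories will differ. Could your cells simply be more aggressive? That would have to explain a gap of 50 percentage points, yet the same bead-expanded cells lyse antigen-negative targets at only 10%, no more than the control effectors do. Nonspecific activation therefore contributes little, unless the negative line is unusually resistant to killing. A matched CD33 knockout or transfectant pair would close that gap if your lines are unrelated.

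You could reasonably conclude that killing is triggered by CAR recognition of CD33 and requires the receptor's intracellular signalling. Provided the signalling-deficient receptor reaches the surface comparably, its failure shows that binding and holding the target is insufficient. The shared 10% is background, and the tagged receptor remains functional after expansion and purification. These data would not separate the contributions of CD28 and CD3ζ, distinguish perforin from death-receptor killing, or show that the tagged receptor is as potent as an untagged one.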